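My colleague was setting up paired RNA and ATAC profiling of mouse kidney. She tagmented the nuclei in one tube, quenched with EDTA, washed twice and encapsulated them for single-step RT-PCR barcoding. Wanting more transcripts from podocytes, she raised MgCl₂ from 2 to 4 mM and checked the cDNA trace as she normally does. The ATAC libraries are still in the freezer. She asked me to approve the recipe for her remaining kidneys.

I would not approve it yet, because a cDNA trace cannot show what this change costs. Higher magnesium improves RNA recovery but lowers the ATAC fraction of reads in peaks (FRiP). Some Tn5 and free adapters apparently survive quenching and washing. Magnesium then revives the enzyme just as lysis exposes the genome, and the adapters prime unwanted products.

She should stay at 4 mM and put two things in the master mix before making droplets. One is a decoy DNA duplex that her primers cannot amplify, at 1 µM, to occupy Tn5. The other is an oligonucleotide complementary to the adapter, at 0.5 µM, with its 3′ end blocked against extension. Both figures are droplet concentrations. Reverse transcription should start at 42°C for 90 minutes, since longer incubations also cost FRiP.

The rescue needs confirming in kidney. She can divide one preparation among 2 mM, plain 4 mM, and 4 mM with decoy, blocker or both. I would sign off once, at equal depth, the combination gives roughly the FRiP of 2 mM and the RNA UMIs of 4 mM.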